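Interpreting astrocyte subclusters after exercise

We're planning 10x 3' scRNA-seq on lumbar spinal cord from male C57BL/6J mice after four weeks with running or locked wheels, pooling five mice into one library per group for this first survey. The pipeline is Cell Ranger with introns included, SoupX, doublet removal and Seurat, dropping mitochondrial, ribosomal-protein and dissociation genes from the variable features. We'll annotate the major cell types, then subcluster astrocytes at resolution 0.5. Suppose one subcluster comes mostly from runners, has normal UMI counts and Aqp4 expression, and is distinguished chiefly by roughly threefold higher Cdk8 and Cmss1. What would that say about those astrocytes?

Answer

It's tempting to build a story from those two genes, since Cdk8 is a Mediator kinase and running could plausibly alter astrocyte transcription. But a real change of state should bring along a recognisable programme, such as metabolic, transporter or reactivity genes. Two functionally unrelated markers rising almost alone make me ask how their counts were generated.

Doublets or badly damaged cells fit poorly, given doublet removal, normal UMI totals and preserved Aqp4. Dissociation stress would point to Fos, Jun and heat shock genes. Dropping those from the variable features doesn't stop them appearing in a marker test, so you should still see them if that were the cause.

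Including introns deserves more attention. It recovers nascent transcripts, but it also credits a gene with reads from anything embedded in its introns. In mouse, Cdk8 and Cmss1 both span sequence resembling ribosomal RNA. Some rRNA gets captured despite oligo-dT priming, and it is so abundant that a modest difference in carry-over could triple the apparent expression of both genes while barely moving total UMIs. Excluding ribosomal-protein genes does nothing about this, because those are ordinary mRNAs. SoupX won't reliably fix it either, especially if the rRNA comes from the cells themselves.

Why mostly runners, then? Carry-over varies between preparations, and with one library per group, exercise and preparation are the same variable. Pooling five mice averages the animals but leaves you with a single capture for each condition.

I would read this subcluster as very probably ordinary astrocytes separated by rRNA-derived reads, providing no evidence of an exercise response. To confirm, look at coverage across both genes, where I'd expect narrow intronic piles with no matching rise in exonic counts. If so, remove them and similar rRNA-associated features, such as Gm42418, AY036118 and Lars2, then recluster. Those cells will most likely merge back among their neighbours.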